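A toxicologist would naturally assume that heart damage is easiest to detect when a mouse looks ill. But when illness follows a dose by days, the telltale proteins in blood may already have come and gone, probably because their leakage has eased and they are rapidly removed.

A stroke researcher might equally expect small clots sent into a rat's brain to be there tomorrow. They do lodge, but can disappear overnight by an undetermined route. Both investigators risk mistaking something that has ended for something that never happened.

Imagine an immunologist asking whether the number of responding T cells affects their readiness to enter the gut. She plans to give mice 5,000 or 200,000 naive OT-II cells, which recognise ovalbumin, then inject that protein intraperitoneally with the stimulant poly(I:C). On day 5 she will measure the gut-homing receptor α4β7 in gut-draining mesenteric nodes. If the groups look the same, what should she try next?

She too is leaving several days unobserved, enough for a contrast to appear and dissolve. Her matching percentages, like the normal blood and the empty brain, would invite a false verdict of no effect.

The resemblance is in the timing, since the mechanism here remains unknown. One might guess that crowded cells compete for stimulation and make less α4β7. In fact, transfers of 50,000–200,000 produce a higher positive fraction than 5,000 on day 3, and the groups draw level by day 5. The follicular marker CXCR5 and relative exit from the nodes show no detectable dependence on dose.

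Her next experiment should compare 5,000, 50,000 and 200,000 cells on both days, keeping immunization constant. She should keep sampling nodes, because the smallest transfer leaves too few cells in day 3 blood to characterise.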